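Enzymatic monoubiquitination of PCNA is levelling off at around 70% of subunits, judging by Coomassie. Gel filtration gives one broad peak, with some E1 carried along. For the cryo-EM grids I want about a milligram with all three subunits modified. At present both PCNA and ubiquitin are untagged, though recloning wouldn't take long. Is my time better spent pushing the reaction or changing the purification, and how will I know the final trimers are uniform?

Change the purification. If modification is random, 70% of subunits means only about 34% of trimers are fully modified, and even 90% gives just 73%. Gel filtration won't resolve those species.

Put a cleavable N-terminal His tag on ubiquitin and leave PCNA untagged. Start with 5 to 10 mg of PCNA, bind the reaction to nickel, and elute with a shallow 20 to 300 mM imidazole gradient, since triply tagged rings should elute last. Cleave the tag, then run Mono Q or Resource Q at pH 7.5 to 8, roughly 150 to 500 mM NaCl over 40 column volumes. Finish on Superdex 200. Watch for E1, which will follow on nickel if it's His-tagged.

While cloning, try the Q column on your existing material, and spike a stalled reaction with fresh E1, E2, ubiquitin and ATP. If you're using UbcH5c S22R, try pH 9. Near-complete conversion could make the tag unnecessary.

For uniformity, run a heavily loaded SDS gel beside a dilution series of unmodified PCNA. Under 2% unmodified subunits means at least 94% of trimers are fully modified. Confirm by native mass spectrometry, which also reveals extra ubiquitins, and check site specificity with a K164R control reaction. Pool narrowly and freeze grids promptly, as traces of deubiquitinase can undo your work.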